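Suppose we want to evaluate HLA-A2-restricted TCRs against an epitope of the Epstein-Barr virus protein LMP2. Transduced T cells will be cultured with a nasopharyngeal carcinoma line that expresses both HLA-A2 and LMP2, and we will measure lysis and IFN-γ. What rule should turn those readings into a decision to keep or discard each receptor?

Each reading comes from a pair, one receptor and one target. A specific response shows that both partners work, whereas silence could come from either.

The distinction has real consequences in hepatitis B. Certain TCRs against the envelope epitope S172 ignore antigen-positive HepG2.2.15, although at least one of them kills infected HLA-A2-expressing HepaRG. Antigen expression therefore cannot guarantee an informative negative, which is reason to check for LMP2.

To separate receptor from target, hold the receptor fixed and change the target. Use an unrelated HLA-A2-positive line transfected with LMP2, paired with empty-vector cells so that any response can be assigned to the antigen. Since we cannot tell beforehand which target property will matter, a sensible first design varies both background and antigen level and includes a strong expresser.

It also follows that a control TCR against another epitope cannot validate a negative, because it reports on a different peptide.

We will therefore advance any receptor that specifically recognizes processed LMP2, confirming finalists on EBV-positive tumour cells. We will discard for nonrecognition only those that fail everywhere, including on a target known to present their epitope.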